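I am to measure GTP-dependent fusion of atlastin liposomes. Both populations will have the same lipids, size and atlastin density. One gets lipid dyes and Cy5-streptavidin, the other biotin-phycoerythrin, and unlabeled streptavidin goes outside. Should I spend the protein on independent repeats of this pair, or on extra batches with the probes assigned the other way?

Leakage is the obvious worry, but the external streptavidin blocks escaped probe. What catches my eye is a fixed assignment, since repeats conceal the influence of anything they share. One rabbit cohort, however carefully assayed, cannot show that the next will respond differently to the same vaccine.

With neuronal SNAREs and synaptotagmin-1 C2AB, both lipid and content signals can change greatly when probes trade places, so matched liposomes must be run both ways. But that requires two different partners. Mine are identical apart from their probes, and exchanging those would just recreate the same two batches under new names.

I'll make independent repeats of the one pair, calibrate the signals as usual, and compare them with and without GTP.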